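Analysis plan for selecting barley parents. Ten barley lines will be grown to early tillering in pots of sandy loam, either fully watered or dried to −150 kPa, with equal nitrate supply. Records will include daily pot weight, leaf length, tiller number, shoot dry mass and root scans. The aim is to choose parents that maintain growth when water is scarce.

Growth ratios alone will not decide selection, because drying also strengthens soil. Even loose, sandy soil can roughly triple in resistance, passing the 0.75 MPa that stunts well-watered wheat.

We will calibrate penetrometer resistance (2 mm, 30° cone) and matric potential against water content, then estimate both from pot weights. Thicker roots in dry pots will count as evidence of impedance.

We will fit T = a + bS + cR, relating final daily transpiration to shoot dry mass and root length density, then add treatment. A small gain will suggest that water supply was secondary, although size itself responds to treatment.

The principal test will use sand columns with nutrient solution 30 cm below the surface. Loading 17 kg on a 14 cm disc, against foam controls, should give roughly 0.75 versus 0.2 MPa. If stressed-to-control leaf length ratios and rankings match those in pots, we will interpret the screen as probably ranking impedance sensitivity.

The supporting evidence is indirect and comes from young wheat, so these columns will also check whether it extends to barley. We will draw no conclusions about yield.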